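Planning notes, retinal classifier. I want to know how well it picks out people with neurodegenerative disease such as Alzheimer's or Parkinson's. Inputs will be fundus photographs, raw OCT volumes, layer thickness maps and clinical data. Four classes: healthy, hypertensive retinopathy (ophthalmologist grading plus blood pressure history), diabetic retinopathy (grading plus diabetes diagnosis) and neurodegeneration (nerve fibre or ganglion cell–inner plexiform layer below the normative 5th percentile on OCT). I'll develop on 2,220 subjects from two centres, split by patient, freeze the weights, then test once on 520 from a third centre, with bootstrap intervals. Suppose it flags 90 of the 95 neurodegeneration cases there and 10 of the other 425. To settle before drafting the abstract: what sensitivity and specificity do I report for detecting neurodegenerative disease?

The arithmetic gives 90/95, or 94.7%, and 415/425, or 97.6%. But who are those 95 cases? The two retinopathy labels each draw on a clinical history, whereas the neurodegeneration label requires only a thin layer on OCT. Nobody has to have a neurological diagnosis. The thickness maps are also inputs, so the network can score very well simply by learning the cutoff I used to assign the label.

That would matter less if thinning were a close proxy for disease, but it isn't. About 5% of healthy people fall below a 5th percentile by definition, and more will qualify when either of two layers counts. Glaucoma and high myopia also give thin measurements. In Alzheimer's and Parkinson's, average thinning is modest and overlaps widely with normal ageing, so many real patients would sit among my 425 negatives. Frozen weights, a third centre and bootstrap intervals cannot fix this, because the test set uses the same definition.

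To answer my original question, I need patients and age-matched controls classified by neurological assessment, blind to OCT, and a comparison of the network against the thickness cutoff alone.

For this abstract, I will rename the class "inner retinal thinning" and report 94.7% sensitivity and 97.6% specificity for that label, stating that it derives from a model input. I have no sensitivity or specificity to report for neurodegenerative disease.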